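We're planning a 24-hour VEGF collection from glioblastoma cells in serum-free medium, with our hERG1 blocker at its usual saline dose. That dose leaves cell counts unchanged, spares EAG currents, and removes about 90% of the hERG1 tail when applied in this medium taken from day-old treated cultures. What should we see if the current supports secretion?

Reusing a dose in a new solution can disappoint, because activity may be lost there. Some channel block fades within minutes even in serum-free medium, and secretion then looks falsely independent of the current. For that to happen, though, the incubated medium must block poorly. Yours still removes about 90% of the tail after a full day with cells, which is the measurement that decides it.

Keep your usual dose and run the collection. If the current supports secretion, expect less VEGF per cell than with vehicle, though not necessarily 90% less. A precise null would be real evidence against a role under these conditions.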